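Dear student,

A rule drawn from typical successes will reject real cases that look different. Mobile DNA sometimes takes neighbouring sequence with it to a new site. Analysts who count only long, uniquely traceable cargo miss the pieces that are very short or also present in related insertions.

Pharmacologists meet this when they trust a probe-labelled site only if the original drug competes the label away. Some real sites resist, perhaps because the probe holds on harder. In both fields, useful support has hardened into a requirement. Now consider your plan.

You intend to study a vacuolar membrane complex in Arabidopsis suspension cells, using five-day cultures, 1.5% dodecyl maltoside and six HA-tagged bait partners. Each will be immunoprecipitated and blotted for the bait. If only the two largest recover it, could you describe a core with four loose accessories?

Your four accessories, like the short cargo and resistant sites, would be defined solely by failing one test. The architecture might therefore be the assay's invention. Trypanosome subunits can be genuine yet co-precipitate only one way. Other laboratories' results vary, so treat this as a possibility to check in plants.

Let native gels lead instead. Count a partner that repeatedly migrates with the bait and specifically precipitates in either direction. Read the blots against untagged cells, because anti-HA can supply a convincing large band unaided. And since detergent can peel a subunit from an assembled complex, answer a missing band by lowering the concentration before you retag anything or write "accessory".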